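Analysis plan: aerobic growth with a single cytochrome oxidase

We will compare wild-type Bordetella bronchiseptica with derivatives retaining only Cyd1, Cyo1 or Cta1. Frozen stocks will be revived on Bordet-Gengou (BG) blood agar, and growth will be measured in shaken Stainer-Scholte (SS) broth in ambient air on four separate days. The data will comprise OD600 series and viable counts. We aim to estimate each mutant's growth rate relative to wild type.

Eligible cultures. The primary analysis will use only cultures started from SS agar. The Cta1-only strain can fail entirely in broth when taken directly from BG, despite growing at close to the wild-type rate once established. Entering such a failure as a zero rate would misstate what the oxidase can support. The other three strains tolerate direct transfer but will receive the same passage to equalise culture history.

Preparation. Stocks will be streaked on BG with 6% defibrinated sheep blood at 37°C. Wild type normally needs 48 hours, and the Cta1-only strain will receive at least 72. Each strain will then be restreaked on SS agar at 37°C until colonies are large enough to pick. These will seed supplemented SS starters, which will be grown for 18 hours, diluted to an OD600 of 0.1 and shaken, all at 37°C.

Measurements. We will read OD600 hourly through exponential growth and record the source plate for every flask. Viable counts on BG will be read after no less than 72 hours. The Cta1-only strain can stay slow on that agar even after good broth growth, so an earlier reading could undercount it.

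Estimation. For each flask, the growth rate will be the slope of log-transformed, blank-corrected OD600 over the exponential interval, using natural logarithms. Each mutant's rate will be divided by that day's wild-type rate. We will report the mean ratio and its confidence interval, treating days as replicates.

Interpretation. Rates will describe established broth cultures, and delayed colony formation on BG will be reported separately. Growth after the SS passage is unlikely to reflect a newly acquired mutation and will not itself be grounds for exclusion.

Deviations. Any culture mistakenly started from BG will be excluded whether or not it grows, and that replicate will be repeated from SS agar.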